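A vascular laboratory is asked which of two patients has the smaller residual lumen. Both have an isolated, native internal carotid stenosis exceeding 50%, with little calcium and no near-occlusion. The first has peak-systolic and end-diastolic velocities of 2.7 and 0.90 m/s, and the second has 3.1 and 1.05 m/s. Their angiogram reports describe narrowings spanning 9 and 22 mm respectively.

**1. Does the faster jet identify the smaller opening?**

It need not. Beyond about 7 mm, longer stenoses tend to produce higher velocities through the same area, although resistance arguments predict the reverse. Velocity alone makes the 22 mm lesion look too tight.

**2. How should the patients be compared?**

Confirm that each length, L, covers the entire narrowing in its longest diastolic view. Calculate area as 0.31 × L/(peak-systolic velocity − 2.02), which gives about 4.1 mm² for the first patient and 6.3 mm² for the second. Cross-check with 0.12 × L/(end-diastolic velocity − 0.63), which gives 4.0 and 6.3 mm². Both denominators are comfortably positive, as required. Provided neither area exceeds the normal distal lumen, the slower jet probably comes from the tighter stenosis.

**3. How far can that answer be trusted?**

These approximations cannot settle treatment, and the length effect has not appeared consistently across laboratories. Test it locally against intravascular ultrasound areas, asking whether length divided by area improves on velocity alone in patients excluded from fitting.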